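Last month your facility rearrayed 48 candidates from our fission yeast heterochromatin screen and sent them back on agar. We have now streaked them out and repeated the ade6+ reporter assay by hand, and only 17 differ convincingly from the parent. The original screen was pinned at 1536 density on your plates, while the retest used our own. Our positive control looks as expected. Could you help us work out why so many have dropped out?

The likeliest explanation is that many of the 31 were borderline calls in the original screen. At 1536 density, colour depends heavily on colony size, neighbours and position, so confirming 17 of 48 is not unusual. Your positive control shows that the retest detects strong effects, but it could still miss weak ones.

That makes the plates the next suspect, since adenine content, including what comes from the yeast extract, can hide a modest colour shift. A rearraying error or mixed colony is less likely, but we should check that too.

Please send us the IDs of the 17, your photographs, medium recipe, temperature and scoring day, so we can compare them with the screen images and picking records. Dropouts with marginal scores, small colonies or edge positions would suggest screen noise, whereas strong original hits failing would point to medium or identity.

The quickest experiment is to spot eight of the strongest dropouts, two confirmed hits, the parent and your control on both our plates and yours, incubated together. If the phenotype returns only on ours, use that medium for retesting. If it appears on neither, check the deletions by junction PCR, and we can repick any wrong strains. Correct strains that fail on both can be set aside. If your reporter is pericentromeric, first spot all 48 on minimal medium without adenine and keep any that clearly outgrow the parent, whatever their colour, since growth is a better guide to partial silencing defects than pinkness.

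Meanwhile, freeze the 17 and test their reporter or dg/dh RNA, since colour can change without loss of silencing.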